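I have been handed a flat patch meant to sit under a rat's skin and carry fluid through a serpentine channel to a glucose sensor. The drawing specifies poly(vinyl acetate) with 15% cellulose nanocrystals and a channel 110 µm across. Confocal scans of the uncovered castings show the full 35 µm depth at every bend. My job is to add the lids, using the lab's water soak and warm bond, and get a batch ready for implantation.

Those scans only tell me that the casting copied the mold. After soaking and bonding, I should expect perhaps 9–18 µm to remain, and resistance climbs steeply as height falls. I can't rely on swelling to give it back.

The castings are already peeled, so I'll start again. I need a new mold anyway, since a wet lid spanning 110 µm could cling to the floor under the skin however I process it. I'll draw about 50 µm. That figure has only modest support, from a different device, so I'll need to check flow in implanted patches.

After a week at 60 °C under vacuum, each film stays on its mold for an hour of pressing at 90 °C between PTFE sheets. Lids get pressed on their slabs. I have no established pressure, so I'll work upward until samples survive sealing, accepting a little lost depth.

Then I'll cool, demold, soak overnight in deionized water at 20 °C, and bond at 50 °C for 15 minutes. I'll take heights from sections of lidded spares, and pass only patches that bubble solely from the outlet when I push air through them under water.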